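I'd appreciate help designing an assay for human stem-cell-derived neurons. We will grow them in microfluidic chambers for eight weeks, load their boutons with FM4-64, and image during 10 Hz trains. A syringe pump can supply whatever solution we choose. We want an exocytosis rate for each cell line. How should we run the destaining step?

Start from the fact that your readout needs a released molecule to go away. Such molecules can stick nearby and give signal where it no longer belongs. In single-cell secretion assays, stray antibody lands on the capture particles of non-secreting cells, and a soluble binder is added to intercept it.

Your dye could likewise cling to the bouton's surface and be taken back inside. Used vesicles would look unused, and healthy lines could seem sluggish. That is only a suspicion for your neurons, and even in conventional cultures labs disagree, so build in a test.

FM4-64 loss tracks fusion only when dye escapes before retrieval, and pumping saline does not guarantee it. Put a β-cyclodextrin scavenger, Captisol or Advasep-7, in the syringe at about 1 mM. The antibody interceptor is washed out before measuring, but yours must flow through the whole train. For each line, also run fast-dissociating FM2-10 with scavenger. It should destain no faster, and if it does outpace FM4-64, improve clearance first.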